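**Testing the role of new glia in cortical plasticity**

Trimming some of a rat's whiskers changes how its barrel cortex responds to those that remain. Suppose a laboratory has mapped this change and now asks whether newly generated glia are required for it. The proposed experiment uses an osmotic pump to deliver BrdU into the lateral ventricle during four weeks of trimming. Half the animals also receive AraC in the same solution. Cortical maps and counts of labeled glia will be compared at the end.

The essential step is to demonstrate that AraC reduces new cells in barrel cortex, using BrdU delivered through the circulation. Infusion into a ventricle does not expose the whole brain evenly. Both agents act predominantly on periventricular progenitors, most likely because they are cleared as they enter tissue, and four weeks of pumping does not appear to overcome this. A shared pump can thus fail twice, leaving distant dividing cells both unmarked and unharmed.

Begin the design from the birthplace of the cells. Many cortical glia arise locally, so ventricular delivery should be presumed inadequate until tested. Omit BrdU from the reservoir and administer it intraperitoneally to all animals, once daily across the treatment period. Doses of 50–200 mg/kg are conventional, although not established for this purpose. Use the smallest that yields reliable counts and preserves growth. Each injection labels for only a short time, making the counts a relative measure.

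Next, conduct a preliminary comparison of ventricular AraC and vehicle. Count barrel cortex and a positive control, such as the anteroventral periventricular nucleus, and evaluate each separately:

Knockdown = 1 − (mean AraC count ÷ mean vehicle count).

Knockdown at both sites justifies the mapping experiment. Its absence at both calls for a review of dose and delivery. Knockdown confined to the periventricular site indicates a functioning pump whose drug probably misses the cortical progenitors. The investigator should then consider local infusion, validate that route in turn, or study another region.

Without this check, normal plasticity under AraC is uninformative, because glial production may have continued as usual. Good labeling from injected BrdU offers no assurance about where the inhibitor went.

Knowledge of these drugs' reach remains preliminary and qualitative. No distance on an atlas can substitute for counts in the chosen region at the chosen dose.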